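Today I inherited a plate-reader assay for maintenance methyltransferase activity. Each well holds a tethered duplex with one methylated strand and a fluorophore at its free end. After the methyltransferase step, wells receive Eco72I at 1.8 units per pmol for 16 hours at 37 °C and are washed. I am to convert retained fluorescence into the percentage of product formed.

My zero will probably sit near half signal. These conditions cleave unmethylated duplexes completely and fully methylated ones hardly at all, while hemimethylated substrate is roughly half cut in either orientation. I cannot infer strong protection from a methyl next to the scissile bond or from a small calculated enzyme excess.

Since one half is a loose estimate and tethering may change it, I will plate unmethylated, fully methylated and both hemimethylated standards. Using the one matching my substrate, the converted fraction is (sample signal − hemimethylated signal)/(fully methylated signal − hemimethylated signal).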